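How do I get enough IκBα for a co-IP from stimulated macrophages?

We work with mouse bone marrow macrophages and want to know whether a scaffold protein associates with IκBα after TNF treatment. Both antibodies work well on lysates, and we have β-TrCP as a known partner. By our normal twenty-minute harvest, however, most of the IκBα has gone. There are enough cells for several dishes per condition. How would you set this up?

The standard fix is to put MG-132 in every dish, but that can give you a convincing false negative. The drug may rescue IκBα and strengthen β-TrCP recovery while weakening a different interaction. Treating both arms equally offers no protection if the drug suppresses the TNF-induced binding itself.

I would shorten the stimulation and leave the proteasome working.

1. Begin with TNF alone, sampling at roughly 0, 2, 5, 10 and 15 minutes. Follow IκBα and both partners in the precipitates. Choose a point at which recruitment has begun and the bait is still measurable, even if it is already falling.
2. Make vehicle and TNF, both free of proteasome inhibitor, your essential pair. Pool dishes if you need more bait.
3. Since you have spare cells, add a matching pair pretreated with MG-132. Certain partners are easier to see that way.
4. Chill the dishes quickly, lyse in cold, gentle detergent with protease and phosphatase inhibitors, and immunoprecipitate. Run control IgG on TNF-treated lysate.
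5. Subtract background from each partner band and divide by the IκBα band from the same precipitate. Check that TNF increases this value for β-TrCP, then compare the scaffold across conditions.

Never reject the scaffold from inhibitor-treated dishes alone. Such a result means only that binding was undetected during proteasome inhibition, and it needs repeating with and without the drug in parallel.

The precedent is HMG CoA reductase, whose association with UBIAD1 can drop under MG-132 even as its association with Insig-1 looks better. Support for that is slim, the mechanism is unsettled, and it does not tell us how many other proteins behave similarly. Your four arms will show whether it matters here. If you later want to see ubiquitin chains on IκBα, MG-132 remains a sensible choice.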